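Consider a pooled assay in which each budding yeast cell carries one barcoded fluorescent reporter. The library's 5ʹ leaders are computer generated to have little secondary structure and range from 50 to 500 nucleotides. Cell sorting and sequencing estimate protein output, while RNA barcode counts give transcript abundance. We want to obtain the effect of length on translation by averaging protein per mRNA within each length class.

A leader of length L contains about pL copies of a motif, where p multiplies together its base frequencies. Selecting against pairing can raise p for repressive C-rich motifs. Suppose each copy independently leaves a fraction r of output. With true length dependence f(L), translation T follows

ln T ≈ ln f(L) + pL ln r.

The last term mimics a length cost and survives averaging. Therefore, set the count to zero by excluding these motifs during design. Keep recruitment and start recognition comparable by fixing roughly the first 45 nucleotides and the start context, inserting length between them.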